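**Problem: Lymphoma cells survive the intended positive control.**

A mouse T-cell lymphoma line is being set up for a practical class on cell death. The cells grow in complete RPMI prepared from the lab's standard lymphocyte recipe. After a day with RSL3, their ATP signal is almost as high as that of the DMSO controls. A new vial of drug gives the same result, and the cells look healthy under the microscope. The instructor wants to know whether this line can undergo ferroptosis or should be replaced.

**Possible cause:** Lymphocyte media commonly contain β-mercaptoethanol (BME). This thiol is known for bypassing the cystine transporter blocked by erastin, but it can also mask killing by RSL3, even though RSL3 acts downstream on GPX4. Replacing the drug leaves that protection intact. The evidence from neuronal cultures is limited and reports from other laboratories vary, so test the explanation in this line.

**What to do:**

1. Review every ingredient for thiols and other antioxidants. Prepare medium and RSL3 dilutions without BME.
2. Pellet the cells, wash them and resuspend them in that medium. Removal matters most, and simply mixing the culture one-to-one with drug solution only halves its BME.
3. Divide the suspension and restore the usual BME concentration to one portion. Keep density, serum and other supplements equal. Verify that DMSO controls stay healthy without BME, since some lymphoid lines depend on it.
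4. Expose both portions for 24 hours to a twofold RSL3 series running from about 2 µM to under 1 nM.
5. Using vehicle wells and cell-free blanks in the matching medium, calculate percent viability as 100 × (treated − blank) / (vehicle − blank).
6. Divide the EC50 with BME by the EC50 without it to obtain fold protection. Give a lower bound if viability with BME never reaches 50%. Take the class dose from the curve without BME.
7. Verify that 1 µM liproxstatin-1 prevents the death and that RSL3 increases BODIPY-C11 oxidation. Avoid GFP-expressing cells, whose fluorescence overlaps with the dye.

**If the line requires BME:** Killing may be weak or absent at normally lethal doses, so do not label the cells intrinsically resistant. For a drug-independent answer, maintain GPX4 knockout cells in ferrostatin-1 and see whether they die on its withdrawal.

**If erastin also fails:** Measure Slc7a11 transcript before interpreting that result. Removing BME cannot make a drug work when its target is absent.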